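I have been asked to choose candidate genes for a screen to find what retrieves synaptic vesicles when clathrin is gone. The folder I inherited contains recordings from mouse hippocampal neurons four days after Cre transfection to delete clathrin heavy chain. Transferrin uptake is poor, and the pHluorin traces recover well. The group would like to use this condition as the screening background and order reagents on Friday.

First I need to know whether leftover clathrin is doing the work. A quarter of normal cripples transferrin uptake yet sustains retrieval, which collapses near an eighth, even at body temperature. Poor uptake therefore cannot validate this background. I'll sample daily to at least 90% loss, divide background-subtracted clathrin staining by that of untransfected neighbors, and plot uptake and retrieval against that ratio. Labs disagree about this dependence, so I must check our own curve before ordering. If retrieval collapses, my screen may have no alternative pathway to find.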